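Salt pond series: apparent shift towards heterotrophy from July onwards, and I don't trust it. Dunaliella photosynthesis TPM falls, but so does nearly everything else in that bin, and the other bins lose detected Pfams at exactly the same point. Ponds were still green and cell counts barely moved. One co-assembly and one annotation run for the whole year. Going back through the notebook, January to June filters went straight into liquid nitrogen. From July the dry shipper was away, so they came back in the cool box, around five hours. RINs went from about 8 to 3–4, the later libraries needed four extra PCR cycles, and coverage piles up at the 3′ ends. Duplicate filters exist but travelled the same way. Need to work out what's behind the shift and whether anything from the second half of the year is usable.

My best bet is RNA degradation from the cool box, with lower library complexity as a result. The RIN drop, extra cycles and 3′ pile-up all coincide with the transport change, and a real trophic shift wouldn't strip Pfams from every bin while the ponds stayed green. TPM is relative, so whatever survives best appears to rise. Second, five hours alive in the dark probably reduced photosynthesis transcripts and induced stress responses. Some seasonal change could lie underneath, but it is completely confounded with handling.

The quickest check is to compare Dunaliella photosynthesis genes with its ribosomal protein and other housekeeping genes, normalising within the bin. If they fall together, there is no evidence of a specific shutdown. I'll also see whether the heterotrophy signal is just a larger share of reads going to other bins. Then I'll recount all samples using only the last 300 or so bases of transcripts with identifiable 3′ ends, subsample to equal depth and compare duplication rates. If June's Pfam detection drops to July's level, coverage explains the loss. A remaining photosynthesis deficit could still be darkness, so it wouldn't establish seasonality.

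January to June stands. July onwards is usable for which taxa and transcripts were present, and perhaps large, exploratory changes within that half, but not for absences or expression comparisons across the boundary. Batch correction or a RIN covariate can't separate handling from season. Sequencing the duplicates for RNA would repeat the problem, so they are better spent on DNA for 16S and 18S composition.

On the next trip I'll split one water sample into triplicate filters frozen immediately and triplicates held for five hours in the cool box, then prepare them together. If that recreates the shift, handling is enough to explain it. The seasonal question needs July to December resampled with the dry shipper booked. As backup I'll carry RNAlater, after testing it on these briny filters.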